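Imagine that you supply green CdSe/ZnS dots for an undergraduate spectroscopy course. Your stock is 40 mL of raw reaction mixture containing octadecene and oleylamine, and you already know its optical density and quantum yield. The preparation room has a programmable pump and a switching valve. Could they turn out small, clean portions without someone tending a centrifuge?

Load your mixture with methanol onto nonporous glass beads silanized with octadecyl groups, and keep ethanol for a brief last wash.

Why that order? Surrounded by methanol, octadecene remains a liquid of its own and clings to the water-repellent glass, helped by oleylamine. Your dots ride in that coating. Ethanol is tempting because it works in a centrifuge, but there the spinning collects the solids. In a bead bed, precipitation alone does not make them stay, and ethanol thins the very coating you need.

So fill a 24 mL column with beads, run methanol through, and introduce 2 mL of stock along with more methanol. Under an ultraviolet lamp, the last quarter of the bed should remain dark. Size your washes beforehand by finding the volume that carries out 99.5% of an injected dye. Pass twice that volume of methanol, then half that volume of ethanol to pull out more stubborn impurities, cutting it short if green appears downstream. Finally, collect in hexane. Budget for losing roughly a fifth, and verify that by absorbance, since the estimate has little replication behind it.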